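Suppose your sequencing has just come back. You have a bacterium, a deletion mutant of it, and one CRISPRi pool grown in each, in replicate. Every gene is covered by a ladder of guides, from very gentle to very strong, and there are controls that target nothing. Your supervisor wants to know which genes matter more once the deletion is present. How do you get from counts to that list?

Picture a gene the cell can barely spare. Even gentle guides hurt, and by the second rung of the ladder, fitness has hit bottom. Now make the mutant need that gene even more. Where could you see the change? Only on the first rung. If you just measure the area between the curves, you average that sliver with a long stretch of nothing, and you may lose the gene. So we will take two measurements.

First, turn counts into log2 fold changes relative to your controls, at matched generations, and put predicted strength s on a scale from zero to one.

Second, fit each gene in each strain with f(s) = B/(1 + exp(−H(s − M))). B tells you how low it goes, H how steeply, and M where it is halfway down. Let M go negative, and don't pin the start to zero. If a curve is flat and deeply depleted, keep it.

Third, average mutant minus parent over all strengths. That's your area.

Fourth, and this is the step to remember, take mutant minus parent at s equals zero. Do it for every gene, however dull its area looks. On either score, negative means the mutant suffers more.

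Fifth, get 95% intervals from posterior draws or a paired bootstrap, including the variation between replicates. If either interval excludes zero, you have a candidate. Apply your false discovery correction across both sets of tests.

Sixth, hand over the union, noting the direction and which score found each gene.

Then look at your data. Plot each measure, strain against strain. If the whole cloud leaves the diagonal, judge hits against that trend, though removing it can erase real shared effects. Check that several weak guides agree and have detectable counts. If even those have bottomed out in both strains, you need an earlier timepoint, or the gene stays unresolved.

How much will you gain? That isn't well established, so test your favourites individually with weak, strong and control guides.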